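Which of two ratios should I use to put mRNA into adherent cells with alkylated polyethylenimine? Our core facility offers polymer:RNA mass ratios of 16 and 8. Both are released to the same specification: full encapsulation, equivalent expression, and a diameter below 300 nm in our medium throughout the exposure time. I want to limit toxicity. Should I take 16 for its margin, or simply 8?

Best answer: Economising on a component that also keeps particles separate can backfire, because large clusters form and probably settle onto the cells. With lipid-modified polycations, that can make a low ratio more toxic and more strongly transfecting than a high one, despite full encapsulation and a charge above +40 mV. It is why low ratios normally get sized, and remade at acidic pH if they prove large.

All of that requires aggregates, though, and your specification excludes them in the actual medium for the whole exposure. With both preparations dispersed, the extra polymer has no clumping to cure, and free polymer can itself harm cells. Since expression is equivalent, order ratio 8 and transfect as usual.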